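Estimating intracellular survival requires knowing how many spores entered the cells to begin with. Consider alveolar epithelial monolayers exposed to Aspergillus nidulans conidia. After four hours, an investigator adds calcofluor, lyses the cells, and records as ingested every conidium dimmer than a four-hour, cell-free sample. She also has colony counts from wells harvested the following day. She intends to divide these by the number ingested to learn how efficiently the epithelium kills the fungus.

Her denominator assumes that a dim spore is an ingested spore. Epithelial cells can weaken calcofluor staining without engulfing anything, an effect that cell-free samples miss whatever their age. She could therefore attribute intracellular killing to cells that ingested very little.

Entry must first be measured by location. Prelabel the conidia, fix the cocultures, outline membranes with fluorescent wheat germ agglutinin, and record full-depth confocal stacks. Multiply the fraction wholly enclosed in orthogonal views by the total cell-associated count to obtain the denominator. Surface-bound conidia also form colonies, so her numerator needs checking too.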